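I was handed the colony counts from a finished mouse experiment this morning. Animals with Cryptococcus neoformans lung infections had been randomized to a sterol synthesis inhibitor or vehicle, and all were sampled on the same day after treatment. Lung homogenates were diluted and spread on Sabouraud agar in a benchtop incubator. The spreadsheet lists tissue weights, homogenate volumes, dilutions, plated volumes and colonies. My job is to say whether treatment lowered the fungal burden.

This pairing of organism and mechanism makes me ask where the cells met the drug. When that happens in a plate in room air, a membrane-directed compound can look too weak, because Cryptococcus can be more susceptible at the roughly 5% CO2 of tissue. Here the exposure took place in living lungs, so host CO2 was present throughout. The agar only counted survivors afterward. I can use the normal burden analysis.

For each mouse, I will multiply the colonies by the dilution factor, divide by the plated volume, multiply by the total homogenate volume and divide by the lung weight. That gives colony-forming units per gram. I will average replicate plates within each animal, take log10 values and flag any sample below the detection limit.

Then I will plot every mouse and compare the groups with Welch's t test, or a rank test if undetectable burdens make that unsuitable. I will report the difference with its 95% confidence interval, as the effect of this regimen at this sampling time.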